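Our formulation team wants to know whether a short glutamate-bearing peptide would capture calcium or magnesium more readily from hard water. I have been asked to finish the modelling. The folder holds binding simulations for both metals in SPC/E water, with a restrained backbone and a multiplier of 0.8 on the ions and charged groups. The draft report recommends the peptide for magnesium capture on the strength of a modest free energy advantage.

A simulated carboxylate affinity depends strongly on the charges assigned, and these two metals need not take the same reduction. Calcium seems to hold on to more charge among oxygen ligands. At 0.8 it can bind too weakly while magnesium behaves reasonably, giving a spurious gap of some 3 kJ/mol at one carboxylate. The recommendation might rest entirely on that.

I cannot just subtract 3 kJ/mol per glutamate, because the error may not be additive. My main job is to fit each metal separately to acetate.

I will build neutral boxes with both metal and acetate scaled by 0.85 for calcium and 0.80 for magnesium. Well-tempered metadynamics will drive the metal–carboxyl carbon distance and the slowly changing water coordination. I will tune the switching radius so that free calcium has seven waters and free magnesium six.

Reweighting gives me bound and unbound populations, Pb and Pu. With accessible unbound volume Vu, I get ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). In dilute solution, log₁₀γ ≈ −0.52z²√I, where z is charge and I is ionic strength. I will define binding below 0.4 nm, then widen that limit to see how much solvent-shared pairs matter.

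My experimental targets are −6.8 to −2.5 kJ/mol for calcium and −7.3 to −3.4 for magnesium. I will retune whichever factor misses, checking that oxygen contacts remain around 0.23 and 0.21 nm, respectively.

Only then will I redo the peptide, biasing the distance to every carboxyl carbon. I will also try a second backbone conformation, since carboxylate spacing can move magnesium's affinity by a few kJ/mol.

The report will show peptide and acetate selectivities together. Those targets are broad and 0.85 is only an acetate fit, so unless the peptide clearly exceeds the baseline, I will call its preference unresolved.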